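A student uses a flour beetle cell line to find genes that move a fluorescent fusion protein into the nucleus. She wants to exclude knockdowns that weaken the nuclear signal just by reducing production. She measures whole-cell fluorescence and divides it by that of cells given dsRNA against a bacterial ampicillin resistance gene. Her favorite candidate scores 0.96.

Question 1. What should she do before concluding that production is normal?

She should compare her control with untreated cells and a second, unrelated dsRNA on shared plates under identical expression conditions. Independent experiments will give a confidence interval for c, the control's per-cell intensity divided by the untreated value. Even a bacterial sequence can silence a beetle gene through one short match, so candidate and control could be equally dim.

Question 2. Suppose c is 0.75, while the second dsRNA matches untreated cells. What does her score mean?

The provisional corrected value is 0.96 × 0.75 = 0.72, so an apparent 4% loss becomes 28%. She should replace the control, preferring one with no 19-nucleotide match to beetle transcripts on either strand, and remeasure both expression and localization. An unintended knockdown could disturb either.

Question 3. Which outcomes would let her keep the original control?

She can keep it if all three conditions agree well within her tolerance. If both dsRNAs dim cells equally, treatment itself is the likely cause, and dose-matched controls remain appropriate. How often controls are biased is poorly documented, so her own comparison must decide.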